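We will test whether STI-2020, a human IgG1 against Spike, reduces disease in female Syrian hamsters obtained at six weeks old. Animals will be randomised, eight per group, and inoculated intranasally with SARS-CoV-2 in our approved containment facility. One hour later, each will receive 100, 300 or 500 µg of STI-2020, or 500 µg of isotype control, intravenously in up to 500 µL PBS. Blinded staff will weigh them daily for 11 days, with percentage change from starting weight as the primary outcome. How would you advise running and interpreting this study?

Let's put the dose next to the animal. At roughly 80 to 100 g, our hamsters receive about 1, 3 and 5 to 6 mg/kg. Could that much foreign antibody itself stop them growing? We would need a weight effect of several percent to rival infection, which typically costs roughly 5 to 15% by days 5 to 7. Yet we are adding 0.5 mg to a circulation already holding tens of milligrams of IgG, with no intended host target. With a low-endotoxin, unaggregated preparation, harm is unlikely, and the isotype group carries the same protein load as the top dose.

Next we can check volume. Our 500 µL is about 5 to 6 mL/kg against roughly 7 mL of blood, which is tolerable as a slow injection. Hamsters lack a usable tail vein, so we need a practised route, with the same volume and anaesthesia for everyone.

Does the antibody last long enough? In roughly 4 mL of plasma, we start at about 25 to 125 µg/mL. Even if only 1% of that concentration reaches airway fluid, we have about 0.25 to 1 µg/mL, enough for a potent neutraliser against a susceptible strain. Dosing at one hour precedes most viral spread, and a half-life of several days covers the viral peak around days 2 to 4. Anti-human antibodies take about a week, too late to matter much.

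So we can run the study as designed. We should compare each dose with isotype over the whole weight curve, using a prespecified summary such as area under the curve, and record any humane removals. Because these animals are still growing, protection may appear as continued gain. Less loss and earlier recovery, especially if graded by dose, would show reduced disease with very early post-exposure treatment, though it would not establish viral clearance or efficacy in established illness.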